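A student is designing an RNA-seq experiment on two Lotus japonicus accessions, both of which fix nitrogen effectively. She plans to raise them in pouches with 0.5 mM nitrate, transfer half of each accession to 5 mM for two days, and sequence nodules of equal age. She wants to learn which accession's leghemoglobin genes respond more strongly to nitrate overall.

1. Most people would first compare transferred with untransferred plants. What does that miss?

It misses repression already present. Despite permitting nodulation, 0.5 mM can roughly halve leghemoglobin transcripts within two days.

2. What should she change?

She should raise both accessions without nitrogen, apply 0, 0.5 or 5 mM nitrate for two days alongside a KCl control, and contrast each dose with zero.

3. Would the bias cancel between accessions?

That is unknown, since their sensitivities may differ. She should compare 1 − (expression at 0.5 mM / expression at 0 mM) between them, gene by gene.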